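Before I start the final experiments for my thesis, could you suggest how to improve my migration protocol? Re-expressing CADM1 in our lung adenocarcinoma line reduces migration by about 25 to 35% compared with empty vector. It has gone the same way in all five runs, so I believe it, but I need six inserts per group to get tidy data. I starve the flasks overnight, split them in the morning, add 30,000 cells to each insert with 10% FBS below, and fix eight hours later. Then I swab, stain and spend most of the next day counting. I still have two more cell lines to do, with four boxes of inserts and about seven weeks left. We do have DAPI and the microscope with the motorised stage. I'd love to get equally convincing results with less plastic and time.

Switch to DAPI, scan whole membranes, and drop to three inserts per group. If you currently count a few fields, patchy migration probably explains much of your scatter, and automated counting will give you most of that day back.

Swab, fix in 4% paraformaldehyde for 15 minutes, and stain with 1 µg/mL DAPI in 0.1% Triton for 10 minutes. Tile at 4x or 10x with a focus map, exclude the rim, and count in Fiji using Threshold, Watershed and Analyze Particles. Check ten fields by hand.

Validate this once on your original line with six inserts per group. If the coefficient of variation is around 15% or less, triplicates should do. Otherwise, use four and tighten the seeding: count each suspension twice, remix between inserts, and check for bubbles underneath. Keep detachment brief and consistent, ideally with EDTA, since trypsin can cleave CADM1.

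Splitting just before the assay also breaks cell contacts, which may shrink CADM1's effect. In that same run, try starving on the insert instead, in triplicate: seed 40,000 cells per 6.5 mm insert, leave 12 hours serum-free on both sides, then transfer to wells with 10% FBS. If the gap widens, use this for all three lines.

For each new line, pilot 40,000 and 60,000 cells at 8 and 16 hours, then do four independent runs. Analyse log-transformed run means with a paired test, since runs are your real replicates. Plate some of each suspension in ordinary wells to confirm equal input.

That comes to 74 inserts: 18 for validation, eight for pilots and 48 for experiments, plus 18 to repeat your original line if you switch. Allow two weeks for setup and three for running the lines together, leaving two spare.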